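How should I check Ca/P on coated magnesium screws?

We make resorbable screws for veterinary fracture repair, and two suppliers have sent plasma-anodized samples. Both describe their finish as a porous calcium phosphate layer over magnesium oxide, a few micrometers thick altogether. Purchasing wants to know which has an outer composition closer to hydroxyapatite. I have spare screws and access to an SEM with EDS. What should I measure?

Most people would aim the beam at the intact screw and compare the ratios with 1.67. That could favor the wrong supplier, because the beam can blend layers and roughness may distort the phosphorus signal. On anodized titanium, such readings can exceed cross-section values by up to about 0.5, with no constant offset.

Record those spectra and diffraction patterns first, but base your comparison on sections. Cut perpendicular to the coating, embed in conductive resin, polish, and check that the edge is intact. Use water-free lubricants, since magnesium corrodes.

Collect at least three separate metal-to-resin line scans per supplier at 12 kV. Find the band where magnesium has fallen and calcium and phosphorus are steady. Keep its outermost 2 µm, or less if that would include the oxide, and discard pores and resin. Divide average Ca by average P, both in atomic percent, for each scan.

Report the means and spreads alongside the intact readings, as preparation may remove soluble salts. Support is slim even for titanium, so see whether diffraction backs your choice.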